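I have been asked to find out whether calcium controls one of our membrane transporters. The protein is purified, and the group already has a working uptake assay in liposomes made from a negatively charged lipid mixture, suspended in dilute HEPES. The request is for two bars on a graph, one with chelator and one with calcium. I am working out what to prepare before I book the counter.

Those two bars would differ in what the lipids experience, too. With so little salt, the headgroups rely on divalent cations for counter-charge. Chelation could stop uptake and calcium could revive it without any regulation of the protein.

So I need about 1.5 mM free magnesium on both sides of the comparison, provided magnesium is not part of the substrate. I will treat buffers with Chelex before adding it, form the vesicles in 5 mM EGTA with about 3 mM MgCl₂, and carry magnesium through every wash. For the calcium-free buffer, total Mg = free + total EGTA × free/(Kd + free), using the apparent Kd for my conditions. In the other buffer, 6 mM CaCl₂ saturates the EGTA, so about 1.5 mM total magnesium suffices. Then I will readjust the pH.

I also need a sensor-free construct and a folded binding-site mutant. I will call it regulation only if the wild type alone responds, per mole incorporated. The membrane explanation is inferred from work on one carrier, so I would check dye leakage before asserting it.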